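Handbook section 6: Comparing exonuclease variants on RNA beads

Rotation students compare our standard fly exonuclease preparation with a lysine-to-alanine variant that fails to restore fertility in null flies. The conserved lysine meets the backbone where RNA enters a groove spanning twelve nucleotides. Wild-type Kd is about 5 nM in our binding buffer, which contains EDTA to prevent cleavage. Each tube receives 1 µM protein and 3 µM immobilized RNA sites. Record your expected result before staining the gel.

The usual entry is "mutant faint, because the flies are sterile." This overlooks how much binding capacity the protein has to spare.

1. List the surviving contacts, because they can hold RNA without one peripheral lysine. Expect a nearly normal band. Lower that expectation for misfolding, marginal binding, small interfaces, or loss of buried, base-specific or multiple contacts.
2. Calculate the bound fraction, because saturation conceals weakening. Use [S − sqrt(S² − 4PR)] / (2P), with total protein P, total sites R and S = P + R + Kd. Even at 50 nM Kd, about 98% binds.
3. Time the washes, because complexes decay. Without rebinding, exp(−koff × t) survives time t at dissociation rate koff. Predict faintness only with grounds for much faster release.
4. Normalize to input, then titrate protein against trace RNA in a gel shift, because equal bands can conceal unequal affinities.
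5. Test partner binding, because sterility may have another cause.

Support for this guidance is thin and varies between labs, so always complete step 4.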